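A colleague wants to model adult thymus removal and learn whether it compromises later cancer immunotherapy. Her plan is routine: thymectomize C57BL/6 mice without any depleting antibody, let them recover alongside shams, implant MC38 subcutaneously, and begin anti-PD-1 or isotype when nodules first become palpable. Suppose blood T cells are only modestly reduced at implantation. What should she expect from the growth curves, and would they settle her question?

Growth curves separate hosts only when the challenge is one that they handle differently. Just-palpable MC38 can respond to anti-PD-1 even in severe lymphopenia, possibly because the remaining T cells suffice. With her milder deficit, both groups will probably benefit, which would not show that thymectomy never matters. I recommend these revisions.

1. Allow six weeks after surgery and record blood T-cell counts. Continue to omit depletion, since thymus removal is the subject.

2. Pilot antibody against isotype in intact mice at one site and several sizes, including just palpable and 100–200 mm³. Larger MC38 tumors respond in some laboratories and resist in others, so she needs her own answer.

3. Compare hosts at the largest responsive size. If they separate reproducibly, keep antibody alone.

4. If they respond equally, or advanced tumors resist in controls, move to a harder model. The choice matters, because MC38 with chemoradiotherapy reveals severe lymphopenia but can miss thymectomy alone. She should use subcutaneous B16F10 at 70–90 mm³, giving 12 Gy locally and 4 mg/kg cisplatin intraperitoneally on day 0.

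5. Inject 10 mg/kg anti-PD-1 or isotype intraperitoneally on days 2, 5 and 8. Expect a smaller sham benefit than with MC38, size the groups accordingly, and proceed only if that benefit is clear. Count blood T cells before and after the first chemoradiotherapy, which might worsen a shortage as well as expose it.

6. In separate cohorts given only chemoradiotherapy, sample on days 6, 9 and 12. Count tumor CD8 cells with and without PD-1 separately, and obtain absolute counts of CD44-positive, PD-1-positive CD8 cells in draining nodes. Overall tumor CD8 counts and node percentages can look reassuring despite a deficit.

7. Test the host × treatment × time interaction and report all settings tried.

She should begin with the size pilot and, if chemoradiotherapy proves necessary, draw conclusions only about blockade that follows it.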